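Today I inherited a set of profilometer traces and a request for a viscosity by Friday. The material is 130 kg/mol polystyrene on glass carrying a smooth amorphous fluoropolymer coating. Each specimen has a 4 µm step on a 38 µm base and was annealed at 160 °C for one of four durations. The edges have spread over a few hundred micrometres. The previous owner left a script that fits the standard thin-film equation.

Before running it, I want to know whether sliding at the coating matters. Even in slow levelling, polystyrene above roughly 100 kg/mol has a slip length b of about 300–350 nm on this kind of surface, on the scale of monomer size times monomers between entanglements. In a film a few hundred nanometres thick, that dominates the flow and makes a no-slip viscosity several times too low.

What decides it is the speed-up, F ≈ 1 + 3b/h₀, with h₀ the base plus half the step. My h₀ is 40 µm. Taking b as 0.35 µm gives F ≈ 1.03, so nearly all the transport is ordinary shear. A 1% error in thickness would shift my answer just as much, because thickness enters cubed.

The script is fine, then. I will enter the measured thicknesses, fit ∂h/∂t = −(v/3)∂/∂x[h³∂³h/∂x³] for v, and divide the surface tension by v to get the viscosity. As usual, I will confirm that the four durations collapse against x/t^(1/4). There is no reason to prepare extra reference samples or fit a slip length.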